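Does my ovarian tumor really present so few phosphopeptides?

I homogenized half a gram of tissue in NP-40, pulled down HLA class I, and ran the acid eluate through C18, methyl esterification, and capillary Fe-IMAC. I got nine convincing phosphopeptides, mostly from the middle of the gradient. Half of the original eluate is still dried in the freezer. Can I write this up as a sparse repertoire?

Calling the repertoire sparse could mistake preparation losses for tumor biology. Hydrophilic peptides may wash straight through C18, whereas NP-40 and polymers can follow your sample and suppress ionization. Put the reserve through a hydrophilic interaction (HILIC) tip.

Start by removing DNA, which can obstruct the IMAC capillary. Incubate for one hour at 37 °C with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) containing 2 mM MgCl₂. Histones may remain after such late digestion. Add phosphopeptide standards and dry.

Condition 10 µL of polyhydroxyethyl aspartamide resin, finishing in 90% acetonitrile/20 mM ammonium formate (pH 3). Redissolve your sample in 10 µL of 200 mM ammonium formate, mix in 90 µL acetonitrile, and apply it. After a 100 µL wash with the equilibration solvent, collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins.

Dry from methanol, then esterify in a hood for two rounds of only 15 minutes before enriching. Evidence for HILIC is thin and concerns total HLA peptides, so check your standards before interpreting the new count.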